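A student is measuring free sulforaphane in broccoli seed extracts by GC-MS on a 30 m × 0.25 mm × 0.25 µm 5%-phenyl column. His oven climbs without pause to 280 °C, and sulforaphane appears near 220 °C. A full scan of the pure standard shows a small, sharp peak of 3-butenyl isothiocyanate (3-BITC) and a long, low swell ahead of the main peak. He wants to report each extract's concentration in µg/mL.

**1. How does one pure compound produce these signals?**

Heat turns sulforaphane into 3-BITC. Molecules converted in the inlet start together and form the sharp peak. Those converted during their minutes in the column start from different places and form the swell. Finding the 3-BITC spectrum in that swell confirms its origin. Counting only the sharp peak misses this loss, and cooling the inlet cannot prevent it.

**2. Which settings should he use?**

The oven matters most, because sulforaphane should leave the column at 150 °C. With helium at 1.5 mL/min, he should hold 60 °C for 1 minute, climb at 10 °C/min to 150 °C and stay there for 14 minutes, or longer if elution is incomplete. He can then climb at 20 °C/min to 280 °C and hold for 10 minutes.

Exposure elsewhere is brief. A 225 °C inlet with a 20:1 split loses under 1%, although splitless injection would lose about a fifth. The transfer line can remain at 250–290 °C.

**3. How does he reach a concentration he can trust?**

He reinjects the standard in full scan and follows m/z 113 through the entire run. A remaining swell calls for a lower elution temperature, while a large early peak calls for more split or a cooler inlet. Once the swell is gone, he uses peak areas, A, to calculate percent degradation as 100 × A(3-BITC) / [A(3-BITC) + A(sulforaphane)], aiming below 1%.

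He then calibrates across his sample range with 2,6-dimethylphenyl isothiocyanate as internal standard. Extracts below roughly 25 µg/mL need LC-MS/MS, and his results exclude glucoraphanin and protein-bound sulforaphane.

These settings are not fully validated, and shorter columns or quicker runs may lose less. Before adopting a faster program, he should compare its baseline and its response relative to the internal standard with those from the 150 °C hold.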